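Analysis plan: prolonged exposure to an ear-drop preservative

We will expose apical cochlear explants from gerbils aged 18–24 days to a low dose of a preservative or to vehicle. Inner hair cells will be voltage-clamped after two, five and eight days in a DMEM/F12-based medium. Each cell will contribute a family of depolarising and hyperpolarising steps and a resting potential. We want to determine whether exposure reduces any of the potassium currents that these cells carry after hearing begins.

Currents recorded from an explant reflect its time in the medium as well as its treatment. In the ear, hair bundles sit in low-calcium endolymph, and a standing transducer current helps maintain maturity. Millimolar calcium removes most of that current. The cells remain recordable for at least eight days, but fast BK current is lost by about day 5, and immature I_K1 reaches approximately 100 pA by day 8. A comparison with day 0 alone would blame the preservative, while a comparison within ordinary medium could miss real harm.

**Culture.** The primary comparison will therefore use about 40 µM free calcium, obtained with roughly 2.2 mM HEDTA and verified in complete medium. Explants will sit on collagen-coated coverslips at 37 °C in 100–150 µl DMEM/F12 containing 10 mM HEPES, 7% serum and ampicillin.

**Controls.** We will record acute tissue and low-calcium vehicle cultures at every time point. Further dishes will receive ordinary medium, or low-calcium medium with 50 µM d-tubocurarine. Both should lose BK, and the blocker should bring out I_K1 by about day 4, with a larger but highly variable amplitude by day 8.

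**Measurements.** BK will be the current near −25 mV, 0.7–1 ms after a step from −84 mV. The delayed rectifier will be the current at about 160 ms minus that early value. KCNQ4 current will be the peak minus steady deactivating current at −124 mV. I_K1 will be identified by its activation and inward rectification during hyperpolarisation from −64 mV. Leak fits will exclude very negative voltages.

**Interpretation.** We will estimate preservative minus vehicle for each component and day, accounting for cells from the same animal. Resting potential will not be used to judge maturity. BK loss accompanied by I_K1 may indicate transducer block rather than direct action on potassium channels. Because the expected time course is thinly supported, our controls will define it. Conclusions will cover only apical inner hair cells of this age.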